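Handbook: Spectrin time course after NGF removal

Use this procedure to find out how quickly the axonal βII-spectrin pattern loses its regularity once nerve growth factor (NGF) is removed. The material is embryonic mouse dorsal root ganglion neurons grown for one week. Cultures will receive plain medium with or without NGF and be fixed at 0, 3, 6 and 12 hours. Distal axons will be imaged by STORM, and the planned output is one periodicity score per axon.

Periodicity alone is a reasonable readout here. It falls short when these neurons receive 10 µM jasplakinolide, which preserves the repeat but leaves some stretches without spectrin staining, so that coverage needs its own measurement. This procedure uses no drug and stops at 12 hours. Within that window, withdrawal lowers periodicity while the fraction of axon length covered by spectrin stays unchanged.

1. Fix NGF-fed sister cultures at every time point, so that each deprived culture has a control of the same age.
2. Stain βII-spectrin and βIII-tubulin, and pick unbundled distal axons by their tubulin, so that the look of the lattice cannot sway your choice.
3. Acquire STORM images, bin localizations at 10 nm and autocorrelate 1,900 nm segments, each of which spans about ten repeats.
4. Average the curves per axon, and subtract the trough near 95 nm from the peak near 190 nm. A more regular lattice gives a larger difference.
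5. Plot that score against time for both media, and read a decline as loss of lattice order.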